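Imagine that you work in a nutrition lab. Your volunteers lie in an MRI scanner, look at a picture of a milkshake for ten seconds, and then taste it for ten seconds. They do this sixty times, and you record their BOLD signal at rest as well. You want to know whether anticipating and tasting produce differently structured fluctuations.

Stitch the anticipation periods together in order, and do likewise for tasting. Run detrended fluctuation analysis, taking the slope of log fluctuation against log window size. Both slopes will probably exceed the uncut run's. Have you discovered something about appetite? You can't tell, because stitching itself tends to push task values up near those of chopped rest. So chop your rest into ten-second pieces too, shuffle them, and match the length. Compare all three over the same small windows, one region at a time, because averaging hides local contrasts. Evidence for the upward shift is limited, so measure yours.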